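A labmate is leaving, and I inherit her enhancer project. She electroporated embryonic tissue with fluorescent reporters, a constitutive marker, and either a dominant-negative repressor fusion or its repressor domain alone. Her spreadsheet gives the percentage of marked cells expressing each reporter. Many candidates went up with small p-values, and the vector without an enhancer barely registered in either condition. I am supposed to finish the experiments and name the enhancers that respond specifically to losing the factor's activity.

Those p-values tell me that reporters rose, but the fusion may lift enhancers broadly, perhaps through nonspecific activation or increased differentiation. The repressor-only arm does not remove that, and a nearly silent vector cannot reliably measure it. Two- to fourfold is plausible, though that estimate is too thinly supported to use as a cutoff.

The essential addition is an enhancer from an unrelated cell type in this tissue, preferably several. Each needs the same backbone, countable signal at harvest, and no specific dependence on our factor. I will run these beside the candidates under both effectors, with about four biological replicates in each of two independent experiments. Known induced and repressed reporters should move in opposite directions.

For every reporter, I divide the mean percentage with fusion by the mean with repressor alone to get F. Then S = F(candidate)/F(reference). I will name a candidate only if it rises significantly and S is clearly above 1 both times. Anything resembling the reference gets listed as indistinguishable from background, even though a modest real response could hide there.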